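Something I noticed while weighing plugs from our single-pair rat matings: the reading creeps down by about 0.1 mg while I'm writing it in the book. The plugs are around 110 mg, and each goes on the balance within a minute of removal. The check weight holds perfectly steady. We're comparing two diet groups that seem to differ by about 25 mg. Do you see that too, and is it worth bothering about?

That drift is normal for fresh plugs, and it isn't worth bothering about. A warm, moist plug loses water as it sits on the pan, and your steady check weight suggests the balance is fine. The 0.1 mg is about 0.1% of the plug's mass and 0.4% of the difference between diets, and both groups will lose much the same amount.

Keep weighing within a minute, handle both groups alike, and take the reading at a consistent point, say five seconds after closing the door. If you ever have several plugs waiting, put each in a small, capped, preweighed tube. The weights already in your book need no correction.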